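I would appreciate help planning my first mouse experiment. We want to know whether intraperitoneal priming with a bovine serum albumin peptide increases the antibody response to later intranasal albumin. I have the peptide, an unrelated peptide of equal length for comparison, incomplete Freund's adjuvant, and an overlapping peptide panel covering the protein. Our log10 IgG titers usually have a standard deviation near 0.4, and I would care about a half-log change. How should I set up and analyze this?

Above all, include mice primed with adjuvant alone. An unrelated peptide can lower the eventual titer about threefold, so comparing only your two peptides could make ineffective priming look successful. Neither lack of homology nor a negative assay after priming rules that out.

1. Run the albumin peptide, unrelated peptide and adjuvant-only groups together. Add a buffer group to show what the adjuvant does, and a second unrelated peptide if you can afford it. Give every group identical albumin immunizations.

2. For 80% power, use about 16s²/d² mice per group, where s is the standard deviation and d is the log difference sought. Your values give 16 × 0.16/0.25 = 10.24, so start from eleven and allow more for multiple comparisons.

3. Fit an ANOVA to log10 titers. With T, C and A as the test, unrelated and adjuvant-only means, T − C = (T − A) + (A − C). The apparent benefit is thus true enhancement plus any suppression by the control. Obtain Tukey confidence intervals for each contrast, and convert to fold changes as 10^difference.

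4. Conclude that priming helped only if T exceeds both A and C. If T is close to A and C is lower, conclude that the control suppressed the response. If the intervals are wide, call the question unresolved.

5. At the final time point, measure antibody and T cell responses to the unrelated peptide itself, because responses can appear late. Also compare albumin-specific cytokines, including IL-17, between that group and the adjuvant-only mice.

6. Test sera against your peptide panel as well as whole albumin. Reactivity to the priming peptide and its overlapping neighbors can rise while the total titer stays flat. Leave mechanisms until you know which group moved.

The evidence for control suppression is slim and does not establish its frequency. Never use threefold as a correction factor. Your own A − C estimate tells you how your control behaves.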